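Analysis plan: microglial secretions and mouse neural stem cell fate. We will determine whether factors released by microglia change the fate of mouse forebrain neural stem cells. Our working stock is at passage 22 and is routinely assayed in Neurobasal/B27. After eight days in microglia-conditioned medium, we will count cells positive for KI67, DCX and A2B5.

Before assessing fate, we will establish that the recipient cultures can reveal a change. In human neural stem cells given monocyte-conditioned medium, Neurobasal/B27 can conceal differentiation while KI67 still falls, and prolonged passaging can eliminate the glial response. That evidence is limited to one human line, so we will check whether it applies to mouse cells.

The primary assay will use cells below passage 10 in KnockOut DMEM/F-12 with 2% B27. Parallel Neurobasal/B27 wells will receive the same conditioned batch. Both arms will include 5%, 12.5% and 25% doses, matching amounts of identically incubated cell-free medium, and a known differentiation inducer.

For each marker, we will fit:

percent positive ~ conditioning × basal medium × dose + (1 | experiment)

The interactions will indicate whether responsiveness depends on the base, which average marker levels cannot establish.

Reduced KI67 will not count as validation of the fate readout. We will report an absence of early differentiation only if DCX and A2B5 remain unchanged in low-passage cells across media where the inducer works.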